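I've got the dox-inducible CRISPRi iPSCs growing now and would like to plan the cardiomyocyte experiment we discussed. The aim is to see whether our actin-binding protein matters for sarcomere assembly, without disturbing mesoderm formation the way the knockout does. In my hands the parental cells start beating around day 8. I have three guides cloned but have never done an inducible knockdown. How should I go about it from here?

Validate the guides in iPSCs first, then induce just after mesoderm forms. I'd make day 3 your main starting point, since the protein takes several days to fall and sarcomeres begin assembling before beating.

Make a selected pool for each guide and a non-targeting control. Try 0.5, 1 and 2 µM dox for four or five days, replacing it daily, and keep the best two guides, aiming for at least 80% knockdown by qPCR. If iPSCs barely express the gene, test during differentiation.

Then split each differentiation four ways:

- No dox gives your baseline, though check for leak against the non-targeting line.
- Dox from four days before differentiation should mimic the knockout.
- Dox from day 3 onwards tests assembly.
- Dox from day 10 onwards tests maintenance.

Treat the non-targeting line identically, because dox itself affects mitochondria. Blot on days 5, 8 and 15, and check the dCas9 or its reporter too, as silencing during differentiation is common.

Replate onto coated glass around day 12 and stain around day 15 for alpha-actinin, troponin T and actin. Score organisation blind, in troponin-positive cells only, across three differentiations.

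If cardiomyocyte yield drops, move induction to day 5. If protein lingers at day 8, start earlier, or score sarcomere reassembly after replating once it has gone.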